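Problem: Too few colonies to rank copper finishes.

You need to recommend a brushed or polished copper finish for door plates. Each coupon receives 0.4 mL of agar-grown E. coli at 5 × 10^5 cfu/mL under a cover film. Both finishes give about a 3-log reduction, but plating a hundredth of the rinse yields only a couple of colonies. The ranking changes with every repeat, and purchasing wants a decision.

Raise the inoculum to 5 × 10^7 cfu/mL and report the modification. Survivors = density × volume × 10^(−R), where R is the log reduction, so expect 20,000 per coupon, or 200 per plate. Copper-binding calculations suggest that crowding protects cells, but R tends to stay steady from 10^5 to 10^9 cfu/mL. Keep contact time and agar pre-culture fixed, since both matter more and broth-grown cells are harder to kill. Evidence on density is thin and mixed between laboratories, so check three densities side by side on each finish before ranking them.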